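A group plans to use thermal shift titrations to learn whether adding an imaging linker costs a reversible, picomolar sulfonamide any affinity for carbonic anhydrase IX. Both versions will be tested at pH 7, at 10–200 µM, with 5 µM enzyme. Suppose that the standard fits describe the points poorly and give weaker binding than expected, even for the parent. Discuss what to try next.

Model answer: The comparison rests on treating very tight complexes as fully equilibrated during heating. When a system cannot relax as quickly as it is driven, its dose response may depart from the model, and fitted constants absorb the discrepancy.

In this system, Tm can step up at one equivalent and then remain level, whereas the model demands a continued increase. Sluggish dissociation may be responsible. Since inferred Kd scales with free ligand at a given Tm, fitting a plateau across these doses gives values ten to twenty times the stoichiometric estimate. The group could reject a good probe, or misjudge the linker's cost if only one version plateaus.

They should quantify active enzyme and titrate again in small steps from 0.5 to 2 equivalents, retaining higher doses. A curve that keeps rising is fitted normally, while one that flattens well above 1:1 suggests limited solubility. One that flattens at 1:1 calls for a ligand-depletion model drawn through only the ligand-free Tm and first saturated point.

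Each anchored estimate then needs a partner at pH 5, where binding is weaker, calculated with the appropriate unfolding parameters. Correcting for the ionisation of each sulfonamide and of the zinc-bound water gives intrinsic constants. These should match across pH within about twofold before parent and probe are compared.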